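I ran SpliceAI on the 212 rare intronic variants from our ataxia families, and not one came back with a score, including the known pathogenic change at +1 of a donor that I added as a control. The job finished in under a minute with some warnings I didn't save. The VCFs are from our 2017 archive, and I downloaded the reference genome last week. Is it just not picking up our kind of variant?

My best bet is a genome build mismatch. A 2017 VCF is probably GRCh37, and last week's download is probably GRCh38. SpliceAI skips variants whose REF allele disagrees with the FASTA. Your +1 control should score highly, and even harmless variants normally get zeros, so these were never assessed.

Rerun the control alone and save the warnings, looking for "ref issue". Compare the chromosome 1 length in the VCF header with your FASTA index: 249,250,621 means GRCh37 and 248,956,422 means GRCh38. If yours is GRCh37, use the matching FASTA with -A grch37. The wrong annotation setting can also leave variants unscored by placing them outside genes.

If the builds agree, check that the FASTA downloaded completely, rebuild its index, and make chromosome names consistent across files. Running bcftools norm with -c w and -f pointing to your FASTA will report remaining REF mismatches. Don't force those alleles to match, since that hides the problem.

If it still fails, try the control on the SpliceAI Lookup website with the correct build. A score there points to your local setup, and Ensembl VEP can supply precomputed scores meanwhile.

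Once the control works, rerun all 212 with -D 500, because the default 50 bases can miss the far end of a pseudoexon. Start your review with scores of 0.2 or above.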